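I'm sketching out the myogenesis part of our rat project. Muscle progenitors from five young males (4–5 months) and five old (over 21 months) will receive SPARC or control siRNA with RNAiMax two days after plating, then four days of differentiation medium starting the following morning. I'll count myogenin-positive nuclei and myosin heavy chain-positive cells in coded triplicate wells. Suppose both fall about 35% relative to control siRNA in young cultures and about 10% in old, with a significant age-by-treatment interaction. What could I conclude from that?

The main alternative to an age difference in SPARC dependence is that the siRNA simply works less well in old cells. If the phenotype scaled roughly with depletion, 80% knockdown in young cultures would have to fall to about 20–25% in old ones to give your result. A threshold response could narrow that gap, but a large delivery failure is unlikely with the same cell type, reagent and timing. siRNA acts in the cytoplasm and does not need cell division, and slower-growing old cells would, if anything, dilute it less. A SPARC blot from parallel wells at both ages would document this and show whether they start from similar levels.

Old preparations may also contain more fibroblast-like cells and differentiate less well to begin with. However, comparing each animal with its own control siRNA wells largely handles that, since having half as many myogenic cells does not by itself turn a 35% loss into 10%. It would matter if old control counts were near background, or if the cultures differed so much in composition that other cells dominated the SPARC supply. Your control wells should reveal anything that extreme. Test the interaction on a proportional scale so that different baselines cannot create it.

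You could reasonably conclude that SPARC supports myogenic differentiation in young rat progenitor cultures, and that cultures from old males are less sensitive to silencing it. The fall in both markers suggests an effect at or before myogenin induction, with total nuclei helping to distinguish fewer cells from a smaller differentiating fraction. The interaction supports the age difference, although the 10% fall may not itself differ from zero. Whether old cells make less SPARC or respond less to it remains open, and a recombinant SPARC dose response would address that next.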